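Anyone testing bone scaffolds might assume that a ceramic which spares red cells for an hour is harmless to them. I read that reactive ceramics can pass that test and still burst many cells by the next day, possibly because they keep changing the surrounding liquid.

Worm assays have a related weakness. Washing makes certain touch-insensitive mutants clump while normal animals set off towards an odour. The mutants get less time and a staler gradient, so their attraction is probably underrated. Both tests close before the slower process has had its chance.

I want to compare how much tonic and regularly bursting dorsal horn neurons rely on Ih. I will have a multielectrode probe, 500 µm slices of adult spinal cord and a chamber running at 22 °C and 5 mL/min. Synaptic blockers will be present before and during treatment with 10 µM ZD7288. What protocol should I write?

I will be calling cells unaffected because nothing has happened yet, and that label depends on when I stop. A unit still firing at the usual 20 minutes is like an intact red cell at one hour. Almost complete Ih block can take 70–90 minutes in these slices, probably partly because access to deep cells is slow. I would underestimate dependence in both groups.

The worms can be left to disperse before the odour arrives, but my waiting must happen with the drug present. I will write in 90 minutes of ZD7288, with firing measured over minutes 85–90 and vehicle runs of equal length. As the evidence for that duration is thin, I will also follow Ih under voltage clamp at the same depth, temperature and flow, and let the time of nearly full block fix the final exposure.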